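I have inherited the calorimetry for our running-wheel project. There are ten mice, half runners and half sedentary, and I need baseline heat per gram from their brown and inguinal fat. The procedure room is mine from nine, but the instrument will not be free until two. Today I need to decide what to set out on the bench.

My first pieces will wait five hours. I would instinctively fetch ice, but that could halve brown fat's baseline despite BIOPS and rewarming. Isoproterenol would falsely reassure me, because stimulated heat survives.

Instead, I will drop everything immediately into 37 °C high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin, alternating groups and loading within six hours. That should preserve basal output, though small losses are not ruled out. I will dissect matched spare mice last and check each depot's held-to-fresh basal ratio and confidence interval.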